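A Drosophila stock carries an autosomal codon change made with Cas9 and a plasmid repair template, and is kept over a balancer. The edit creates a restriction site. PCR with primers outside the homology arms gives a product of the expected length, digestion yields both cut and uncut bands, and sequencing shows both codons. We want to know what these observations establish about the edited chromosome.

Start by counting templates. Let the edited chromosome carry one mutant copy and n normal copies. Replacement means n = 0. A tandem duplication that spans both primer sites and retains the original means n = 1. The balancer adds one normal copy, so the fly has n + 1 normal templates and one mutant template.

Each band or base appears whenever its template count exceeds zero. Because n + 1 always exceeds zero, both structures give the observed pattern. Band brightness after endpoint PCR and Sanger peak heights are too rough to recover n.

Two tests follow from this. First, remove the balancer's contribution. Homozygotes, recognised by loss of the balancer's visible marker, have 2n normal templates, and flies carrying the edit over a deletion have n. In either case, the normal codon disappears only if n = 0.

Second, measure the total by digital PCR. Wild type has two copies, so n + 2 = 2 × (carrier target/reference) ÷ (wild-type target/reference). Two supports replacement, and three reveals an extra copy.

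This reasoning does not say how often duplications arise, so run either test before claiming replacement.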